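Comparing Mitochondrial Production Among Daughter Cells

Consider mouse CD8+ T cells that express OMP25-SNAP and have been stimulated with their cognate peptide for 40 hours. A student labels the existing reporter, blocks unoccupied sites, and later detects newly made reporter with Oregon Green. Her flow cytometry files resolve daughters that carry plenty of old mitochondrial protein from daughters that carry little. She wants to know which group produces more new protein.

Green intensity reflects both what a cell made and what it has since cleared. Daughters with little old label clear new label fastest through autophagy, so the customary 30-minute warm dye washout makes them look unproductive, however uniform the timing. Estimate synthesis by washing cold and acquiring immediately, checking that signal exceeds tag-negative and freshly blocked controls. Then read parallel aliquots after 30, 60 and 120 minutes at 37°C, with 20 nM bafilomycin A or vehicle. Dimming that develops with warmth and lessens with the drug indicates clearance.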